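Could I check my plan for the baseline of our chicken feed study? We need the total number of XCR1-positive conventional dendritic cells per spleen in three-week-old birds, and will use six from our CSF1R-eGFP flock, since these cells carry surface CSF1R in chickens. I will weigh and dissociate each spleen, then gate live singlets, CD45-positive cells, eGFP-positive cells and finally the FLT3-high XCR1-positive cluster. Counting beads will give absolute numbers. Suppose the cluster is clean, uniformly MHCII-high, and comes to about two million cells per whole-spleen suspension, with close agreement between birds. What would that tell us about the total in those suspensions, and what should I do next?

Picture one dendritic cell on its way to being counted. It must first be released from the spleen and survive dissociation. Some cells will stay in the debris, which matters for the total in the organ, but not for your narrower question about the suspension. Beads then convert events into cell numbers, and with the sampled fraction accounted for, that is routine.

At the cytometer, our cell passes the live and singlet gates, which reasonably define a countable cell. It is a leukocyte, so CD45 should retain it. Next it must be green, and here the reasoning needs care. Surface CSF1R comes from the bird's own gene, whereas eGFP comes from a separate transgene driven by selected regulatory sequences. The two need not agree in every cell. A reporter can be dim or silent at some stages of maturation even when the receptor is present, and nothing stated establishes that it marks all these cells at three weeks.

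If our cell is not green enough, it is discarded before you ever look at its FLT3 or XCR1. The remaining cluster would still be clean and MHCII-high, because those features tell you about the identity of the cells you kept. Six birds could also agree closely, since birds carrying the same reporter could lose the same fraction. Fortunately, the excluded cells are still in your data files, already stained for the markers that identify them.

Read two million as the eGFP-positive count, and thus a lower bound on the total in each suspension. Undercounting is a real risk, but I cannot tell its size. Regate the same files from live CD45-positive singlets directly to FLT3-high XCR1-positive cells, with no eGFP requirement, and check that any added cells are also MHCII-high. Use that bead-based count as your baseline.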